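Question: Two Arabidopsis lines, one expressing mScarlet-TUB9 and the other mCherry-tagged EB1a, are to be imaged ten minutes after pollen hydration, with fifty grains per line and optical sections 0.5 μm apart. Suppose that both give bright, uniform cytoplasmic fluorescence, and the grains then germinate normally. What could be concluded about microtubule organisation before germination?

Model answer: Any claim of absence would rest on probes that have not been shown to detect the structure in this cell. Brightness establishes expression only, and two ineffective probes will agree whatever is present.

Here the agreement invites the conclusion that hydrated grains lack microtubules, yet antibodies reveal arrays in them. Both tagged tubulins and EB1 fusions can remain diffuse in Arabidopsis grains, for reasons still unsettled, so these images would establish nothing about organisation.

Because laboratories report mixed outcomes, test the lines against anti-β-tubulin staining of wild-type grains fixed at ten minutes. Filaments there would point to marker failure. For live observation, use the MAP4 microtubule-binding domain with N-terminal mCherry, driven by LAT52. Choose a moderately expressing homozygote with normal germination, growth and fertility, and require arrays resembling the immunostained ones in both grains and tubes.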